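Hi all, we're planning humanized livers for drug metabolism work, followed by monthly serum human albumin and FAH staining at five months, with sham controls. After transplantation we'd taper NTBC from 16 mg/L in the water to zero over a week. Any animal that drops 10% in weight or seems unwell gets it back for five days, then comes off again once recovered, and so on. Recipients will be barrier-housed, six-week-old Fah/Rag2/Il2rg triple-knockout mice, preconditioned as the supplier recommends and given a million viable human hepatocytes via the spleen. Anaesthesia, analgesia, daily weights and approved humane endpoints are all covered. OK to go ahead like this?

Human albumin in serum tells you that human hepatocytes are present and secreting, and FAH staining shows how much of the sampled liver carries the enzyme your recipients lack. You want those to mean that the liver has been substantially repopulated with working human cells. For that, the cells must arrive, escape rejection and outgrow their neighbours, and the signals must really be theirs.

Splenic injection delivers cells into the portal circulation, and a million viable hepatocytes is a reasonable dose for preconditioned six-week-old mice. Rejection would defeat the plan in an animal lacking only Fah, but the Rag2 and Il2rg knockouts remove T, B and NK cells, with barrier housing covering the resulting infection risk.

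The step most easily taken for granted is the growth advantage, because NTBC protects the mouse hepatocytes you want replaced. Continuous treatment would leave the graft little reason to expand, while permanent early withdrawal could kill the host before enough human tissue had grown. Your taper and five-day rescues avoid both problems, restoring selection each time the animal recovers. Daily weights, rescue for any sign of illness and the humane endpoints also cover the shams, which should keep needing the drug as well-engrafted animals come to need it less.

Could the readouts mislead you? Weight recovery alone could just reflect NTBC, but you aren't using it as evidence of engraftment. Host hepatocytes make no FAH, and the shams will reveal background staining or cross-reaction with mouse albumin. Albumin is only an approximate guide to the fraction replaced, but the histology gives you an independent measure, and five months allows time for extensive expansion. Donor lots and individual animals will vary, which the monthly samples will show well before the end. Residual mouse hepatocytes will contribute to later drug metabolism, though that is an ordinary limit of the model and no fault in how you are making it.

Yes, go ahead with the protocol as you have described it.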